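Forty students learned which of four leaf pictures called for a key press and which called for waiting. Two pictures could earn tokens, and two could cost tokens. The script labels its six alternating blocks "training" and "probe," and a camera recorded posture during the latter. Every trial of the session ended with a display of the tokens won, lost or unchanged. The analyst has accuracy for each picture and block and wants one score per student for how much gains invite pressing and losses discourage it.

Every trial ended with a visible outcome, including those labeled "probe." Measured Pavlovian bias can grow when interleaved blocks withhold feedback, because pressing then drops mainly for loss cues. Such blocks need separate scores. Nothing was withheld here, so the usual pooled score applies, and it can be derived as follows.

Approximate the probability of pressing as a baseline b, plus k when pressing is correct or minus k when it is wrong, plus v for win cues or minus v for loss cues. The four accuracies are then:

- Go-to-win = b + k + v.
- Go-to-avoid = b + k − v.
- Nogo-to-win = 1 − b + k − v.
- Nogo-to-avoid = 1 − b + k + v.

Subtracting within each action cancels baseline and learning:

(go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) = 4v.

This contrast isolates the pull of valence, although the additive approximation weakens near ceiling. Compute it for each student across all six blocks, and report its mean and confidence interval alongside the four accuracies.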